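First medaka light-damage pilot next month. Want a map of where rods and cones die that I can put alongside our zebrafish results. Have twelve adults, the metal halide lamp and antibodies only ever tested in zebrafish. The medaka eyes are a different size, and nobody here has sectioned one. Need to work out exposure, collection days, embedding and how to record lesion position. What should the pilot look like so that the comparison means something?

I'd run your zebrafish exposure unchanged, with a few zebrafish alongside as positive controls. Use three untreated medaka and three each at 2, 4 and 7 days after light onset. Match pigmentation, dark adaptation, temperature and intensity at fish level.

Process the untreated eyes first to practise cutting and test antibodies beside zebrafish tissue, since failed staining mimics cell loss. Mark dorsal before enucleation, fix overnight in 4% paraformaldehyde, cryoprotect in 30% sucrose and embed in OCT. Cut 12 µm dorsoventral sections through the nerve, keeping fellow eyes for flatmounts.

Plot counts of rods, each cone subtype and TUNEL against percentage distance along the whole retinal arc, which allows for eye size. Split dorsal from ventral at 50% in both species and mark the nerve for reference, since it lies ventrally in zebrafish and may sit elsewhere in medaka. Normalise photoreceptor counts to each species' controls. If only the zebrafish show damage, lengthen exposure next time.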